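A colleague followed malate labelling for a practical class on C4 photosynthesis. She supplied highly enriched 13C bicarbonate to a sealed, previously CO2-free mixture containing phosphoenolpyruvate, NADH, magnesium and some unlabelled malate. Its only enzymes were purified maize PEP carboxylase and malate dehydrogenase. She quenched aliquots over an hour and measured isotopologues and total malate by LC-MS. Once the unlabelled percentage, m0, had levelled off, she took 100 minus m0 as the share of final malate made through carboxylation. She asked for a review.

Her calculation is appropriate. A malate plateau can mislead in an intact leaf, where label probably spreads over minutes into malate outside the photosynthetic cycle. There it is an upper bound, and the active percentage is estimated as 100 minus the intercept of malate m0 regressed on aspartate m0 over the first 20 s. Results in leaves are mixed, so anyone working with them should compare both figures.

This mixture, however, contains just two purified enzymes. Label can enter the four-carbon products only through the carboxylation she wants to measure, and there is no other metabolism to feed a slow pool. A labelled molecule formed late counts just as much as one formed early. She can finish in the ordinary way.

1. Correct the isotopologue signals for natural isotope abundance, and confirm that the zero-time aliquot then reads essentially 100% m0.
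2. Express m0 as a percentage of all malate isotopologues in each aliquot.
3. Confirm that the last few time points agree, and average them within each reaction.
4. Subtract that average from 100. If the bicarbonate is appreciably less than fully labelled, divide the result by its fractional 13C enrichment to allow for product made from unlabelled carbon.
5. Multiply this percentage by final total malate and divide by 100 to obtain the amount produced.
6. Report the mean and spread across independently prepared reactions.

As a routine check, the calculated amount should match the rise in total malate within measurement error. A mismatch would be a reason to inspect the calibration or look for unlabelled CO2 entering during sampling.

She needs no aspartate measurement or extra sampling in the opening seconds. The plateau answers her question, and the calculation can go into the class handout.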